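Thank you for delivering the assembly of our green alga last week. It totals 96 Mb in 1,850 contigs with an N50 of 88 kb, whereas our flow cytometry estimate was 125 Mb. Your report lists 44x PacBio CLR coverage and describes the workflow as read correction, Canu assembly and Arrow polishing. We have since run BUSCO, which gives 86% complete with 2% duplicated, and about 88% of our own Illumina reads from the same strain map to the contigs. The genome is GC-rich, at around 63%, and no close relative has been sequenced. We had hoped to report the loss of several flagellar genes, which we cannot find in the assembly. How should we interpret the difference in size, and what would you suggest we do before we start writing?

The assembly is probably incomplete, so please hold off on reporting gene losses. Collapsed repeats and flow cytometry error could explain some of the 29 Mb gap, but neither explains 12% of Illumina reads failing to map. The likeliest cause is sequence lost during correction or assembly, followed by poor coverage of some regions. Contaminants could also account for unmapped reads.

1. Classify the unmapped reads and estimate genome size from Illumina k-mers. Algal sequence would confirm missing genome, whereas bacterial sequence would be less worrying.
2. We should review the correction method and Canu's report. Replacing Canu's own correction with CONSENT can give short contigs and a shortfall this large, even when the corrected reads cover the genome. Whether other correctors do the same is less certain, but rerunning Canu from raw reads will test it. Much less than 25x surviving trimming would explain the fragmentation.
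3. We should reassemble the raw subreads with Flye and with Canu using its own correction (corMinCoverage=0, corOutCoverage=100), then polish with Arrow and your Illumina data. If size, length in contigs over 50 kb, BUSCO and mapping don't improve, HiFi sequencing is the fallback.
4. Search for the flagellar proteins now, using tblastn against the contigs and DIAMOND against your Illumina reads, with Chlamydomonas queries and retained genes as controls. Convincing read matches could quickly overturn a loss.

For genes still missing, the strongest case combines absence from both read sets and a transcriptome with a coherent pattern, such as loss of an entire complex. Illumina absence alone is weak evidence because GC-rich regions are underrepresented.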